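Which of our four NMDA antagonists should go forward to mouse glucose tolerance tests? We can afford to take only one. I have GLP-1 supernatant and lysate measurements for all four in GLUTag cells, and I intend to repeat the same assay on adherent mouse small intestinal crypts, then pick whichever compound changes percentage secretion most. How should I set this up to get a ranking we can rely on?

Keep magnesium on the crypts, even if your GLUTag assay leaves it out to unblock the receptor. The line tolerates its absence, whereas established crypts can come loose rapidly, and calcium does not reliably hold them. Since your score is 100 × supernatant / (supernatant + lysate), using hormone amounts, halving the lysate makes a true 5% read as about 9.5%. Your winner could simply be the compound whose wells shed most.

1. Use this for every wash and, by default, for stimulation (mM): 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 1.2 MgCl₂ and 10 HEPES, pH 7.4. Supplement it with 1 mM glucose, 0.1% fatty-acid-free BSA and 10 µM glycine.

2. Rehearse the entire assay on extra wells, stimulating at 1.2, 0.6, 0.3 and 0.1 mM Mg²⁺. Compare before-and-after crypt counts in identical fields, LDH leakage, basal secretion and forskolin/IBMX responses. Go only as low as still behaves like 1.2 mM.

3. Estimate the unblocked fraction with the neuronal approximation 1 / (1 + [Mg²⁺] × exp(−0.062V) / 3.57), in mM and mV. At −60 mV it is about 7% at 1.2 mM and 22% at 0.3 mM, so apparent inactivity is inconclusive.

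4. If no reduction works, depolarize modestly with KCl, including matched controls because KCl itself releases hormone. Otherwise, confine magnesium-free work to GLUTag cells after verifying receptor subunit and GLP-1 expression.

5. Run each antagonist alone and with agonist plus glycine. Blockade may raise release, and this can depend on glycine, so try both 10 and 300 µM. GluN1 knockdown helps establish specificity.

6. Inspect attachment on every plate and centrifuge the supernatants. Give no credit for an increase accompanied by missing crypts or lower total hormone.

The detachment warning comes from a single laboratory and was never quantified. Its mechanism and threshold are unsettled, so validate these workarounds before committing animals.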